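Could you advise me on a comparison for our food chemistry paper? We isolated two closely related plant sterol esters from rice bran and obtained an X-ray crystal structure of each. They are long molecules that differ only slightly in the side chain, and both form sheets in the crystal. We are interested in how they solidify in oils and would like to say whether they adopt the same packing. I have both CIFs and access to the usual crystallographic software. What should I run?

Run both XPac and Mercury, concentrating on whether the agreement continues from sheet to sheet. Your esters could build identical double layers and stack them differently, yet still pass Mercury's standard 15-molecule comparison.

Begin in XPac with the corresponding sterol core atoms and the preset tolerances. If it finds a 3-D construct, check that no molecules are missing from it. It can reach that result using alternate molecules only, even with an excellent dissimilarity index.

In Mercury's packing comparison, allow different molecules, keep tolerances of 20% and 20°, and request a cluster of 30, or at least 20 if that proves too slow. Make sure the picture includes molecules outside a single double layer, going larger if necessary. Inspect narrow failures before adjusting tolerances. Also compare equivalently set cells, following up any axis that is twice as long.

You can claim isostructurality if the construct covers all molecules and the whole enlarged cluster superimposes. Give your atom selection, tolerances, index, number overlaid and root-mean-square deviation. With partial agreement, report the shared sheet or subset and explain what changes beyond it.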